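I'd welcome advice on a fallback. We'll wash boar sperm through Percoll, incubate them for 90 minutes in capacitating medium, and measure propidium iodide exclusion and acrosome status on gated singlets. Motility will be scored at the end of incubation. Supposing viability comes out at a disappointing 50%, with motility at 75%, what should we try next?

Most people would blame a harsh wash, but it can't have killed half the sperm if three quarters are swimming afterwards.

I'd look instead at the selection made before counting. A step that excludes bulky material also excludes whatever tends to associate with it. In detergent-free worm extracts, the spin that clears debris removes membrane-bound proteins too, so a protein can seem depleted when it is sitting in the pellet.

Your gate may be clearing away live cells. Motile stallion sperm agglutinate under capacitating conditions, leaving singlets enriched for dead cells. This takes 20–30 points off apparent integrity and inflates total acrosome reaction. For boars it's a suspicion, but check before reformulating a good medium.

Look for head-to-head clumps, then split a sample. Stain half as usual. Give the rest fixable viability dye for 30 minutes and fix in 2% paraformaldehyde, because dispersal injures unfixed membranes. Follow with 1% Triton X-100 for ten minutes and acrosome staining in Accumax, washing before each. If agglutination is responsible, this half should read close to total motility or above it.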